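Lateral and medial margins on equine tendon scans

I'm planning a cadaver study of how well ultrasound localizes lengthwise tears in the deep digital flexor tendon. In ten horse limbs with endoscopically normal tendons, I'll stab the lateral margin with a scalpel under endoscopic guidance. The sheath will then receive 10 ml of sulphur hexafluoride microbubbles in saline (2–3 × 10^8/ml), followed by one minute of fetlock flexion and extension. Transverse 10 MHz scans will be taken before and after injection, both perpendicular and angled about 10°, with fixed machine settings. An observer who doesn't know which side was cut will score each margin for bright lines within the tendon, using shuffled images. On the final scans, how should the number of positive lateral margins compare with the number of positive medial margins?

I'm picturing a narrow slit that opens into the sheath. Bubbles a few micrometres across should enter it easily as flexion works the edges, producing a bright line. The intact medial margin offers no such route.

Could the contrast hide the cut? This is a concentrated suspension, and a deep pool would shadow at 10 MHz. However, 10 ml spreads along a long sheath, leaving a mostly thin layer over the tendon. I might lose an occasional margin, but losing most seems unlikely.

Could normal tendon look positive? Surface bubbles or bright fibre bundles might mislead the observer occasionally, but scoring requires a line within the tendon, and angling the beam darkens the fibres while bubbles stay bright.

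Air introduced during endoscopy could also brighten the cut. That would still favour the lateral side, and the pre-injection scans will show how much of the detection preceded contrast.

I expect positive lateral margins to clearly outnumber positive medial ones, roughly eight to ten of ten against zero to two, with the clearest separation on the angled post-contrast scans.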